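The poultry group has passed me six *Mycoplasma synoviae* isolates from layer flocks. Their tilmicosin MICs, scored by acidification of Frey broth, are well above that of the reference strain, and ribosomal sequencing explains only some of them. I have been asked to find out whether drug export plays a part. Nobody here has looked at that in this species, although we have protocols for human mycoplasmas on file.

My first thought was to repeat the MICs with the customary 20 µg/mL reserpine. However, tolerance does not carry across mycoplasmas. That dose is used in *M. hominis* but inhibits *M. hyopneumoniae*, where 5 µg/mL can leave growth intact and still expose large shifts. Even that evidence is slim, and I cannot assume either dose suits *M. synoviae*. If reserpine slows acidification, I could report efflux that isn't there.

So I will first inoculate antibiotic-free broth at around 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL, equalizing the solvent. My working dose will be the highest that changes color on the control's schedule. If 5 lags, I will titrate downward. Counts on drug-free agar, taken each day for 96 hours, must also match in the reference and representative resistant isolates.

Then I can divide each plain MIC by its reserpine counterpart, keeping inhibitor-only and solvent-only wells for every isolate. I will call a consistent fourfold or greater reduction suggestive of efflux. An unchanged MIC could simply mean incomplete blockade.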